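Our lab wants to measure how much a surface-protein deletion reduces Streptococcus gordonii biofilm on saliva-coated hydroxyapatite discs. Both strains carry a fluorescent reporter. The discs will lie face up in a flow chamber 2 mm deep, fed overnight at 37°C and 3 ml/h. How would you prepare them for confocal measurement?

Notice that everything found on the disc will count as built in. Loosely associated material inflates such totals, and needn't inflate both samples equally. Purified photosystems, for instance, carry loose pigment that mimics a mutation's effect until further purification removes it.

With so little flow, I'd suspect sedimented chains of cells. As in glass flow cells, they could make a nearly helpless mutant look moderately impaired.

Test this with a flush. On spare wild-type discs, find a higher flow that removes drifting cells while sparing established biofilm. Apply it to every disc for the same time, in warm medium, and image the same fields before and after. A larger proportional loss from the mutant would support my suspicion. Then check with SYTO 9 and propidium iodide that the remaining clumps are viable before calling them biofilm.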